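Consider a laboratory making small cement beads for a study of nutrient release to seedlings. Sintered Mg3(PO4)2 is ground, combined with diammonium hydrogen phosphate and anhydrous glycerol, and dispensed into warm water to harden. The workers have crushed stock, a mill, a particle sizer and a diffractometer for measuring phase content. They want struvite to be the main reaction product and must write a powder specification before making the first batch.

Stop milling while the powder is still coarse, at a median near 13 µm. Pass the crushed stock through a 355 µm sieve, mill it dry for about an hour, and verify the size by laser diffraction in isopropanol.

The familiar rule that finer solids react more fully assumes that the other reactants can reach them. In these beads, water must first displace glycerol, and its access apparently matters more than surface area, even over short distances. At a few micrometres, about the same share of magnesium reacts, but water-poor dittmarite can almost entirely supplant struvite.

If the paste dispenses badly or falls apart in the bath, exchange roughly one quarter of the Mg3(PO4)2 for a 3–4 µm fraction, milled separately in ethanol and dried. This improves flow and cohesion at some expense in struvite.

The supporting evidence is narrow and does not cover coarser powders or cements mixed with water. Confirm the specification on trial beads by quantifying struvite, dittmarite, newberyite and residual reactant on the third and seventh days of immersion.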